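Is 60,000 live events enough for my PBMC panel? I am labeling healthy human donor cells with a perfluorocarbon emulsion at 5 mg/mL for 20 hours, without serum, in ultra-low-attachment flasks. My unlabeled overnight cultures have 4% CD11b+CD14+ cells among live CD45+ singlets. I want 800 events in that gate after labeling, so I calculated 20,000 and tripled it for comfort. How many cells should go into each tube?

The measured CD11b+CD14+ fraction in PBMC labeled this way can be around a tenth of that in unlabeled cultures, so tripling is unlikely to suffice. Multiplying your baseline by 0.06–0.12 predicts 0.24–0.48%, or only about 140–290 monocytes in your planned file.

For the first run, use a slightly more cautious factor: 800 / (0.04 × 0.05) = 400,000 live events. Divide that by viability and by the fraction surviving staining and gating. If those are 0.9 and 0.5, stain about 900,000 cells. Set the cytometer to stop at 800 monocytes.

Your flasks and gentle scraping do not reliably prevent the drop, and viability can look normal. Compare absolute monocyte yields separately. Staining a cold EDTA rinse of the harvested flask tests for adherence, while adding CD64 with HLA-DR tests for monocytes with dim CD14. If cells are missing, those you collect may be unrepresentative.

The evidence for this factor is limited. Run paired cultures from several donors, then replace 0.05 with a value just below your lowest labeled-to-unlabeled ratio.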